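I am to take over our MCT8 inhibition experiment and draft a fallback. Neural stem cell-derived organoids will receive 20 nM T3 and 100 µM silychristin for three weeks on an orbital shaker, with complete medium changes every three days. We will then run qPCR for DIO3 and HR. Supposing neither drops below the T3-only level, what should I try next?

Before reaching for more drug, I notice that we intervene at the membrane and score the outcome in the nucleus. With so much biology in between, an inhibitor can work without the final output moving as predicted.

In these organoids, prolonged silychristin plus T3 can actually increase both transcripts. So can iopanoic acid, which inhibits deiodination. Other carriers may let in enough hormone to maintain signalling, but the increase is unexplained. If I escalated the dose to force a fall, I could waste batches repairing a block that already worked. Cutting exposure to two or three days would only give flat or erratic expression.

My fallback, then, is to drop the requirement for lower RNA and ask whether less T3 leaves the medium. I'll include organoid-free T3 wells and a 30 µM iopanoic acid plus T3 arm from the outset, and collect medium 72 hours after the final change. Controls should remove around four fifths of the hormone, and inhibited organoids clearly less, without shrinkage or extra apoptosis. LC-MS/MS for 3,3′-T2 and 3′-T1 will help with mechanism: an unchanged T2 share of their sum suggests transport, and a very high share suggests deiodination.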